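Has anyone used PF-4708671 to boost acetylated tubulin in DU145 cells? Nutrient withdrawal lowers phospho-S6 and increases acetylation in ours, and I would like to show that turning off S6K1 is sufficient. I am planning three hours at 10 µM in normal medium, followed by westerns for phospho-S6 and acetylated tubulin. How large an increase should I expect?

Add phospho-Thr389 and total S6K1 to your westerns, and run drug-treated and starved samples side by side. Both should lose phospho-S6, but Thr389 phosphorylation should disappear with starvation and intensify with PF-4708671. The compound produces a different inactive kinase, so it cannot stand in for nutrient withdrawal.

I would actually expect less acetylated tubulin, much as with S6K1 depletion. The proposed reason is that acetylation needs dephosphorylated S6K1 in the cytoplasm, and the hyperphosphorylated form may move into the nucleus. Support for the drug effect comes from just one prostate line, so check both direction and size in DU145.

Run a range of doses at three hours and a 10 µM time course. Normalize acetylated tubulin to total α-tubulin, then divide by the matching vehicle ratio. Assess inhibition from phospho-S6 over total S6, since a stronger Thr389 band is expected when this drug works.

A decrease would not establish that acetylation requires catalysis. For that, compare kinase-dead and Thr389-mutant rescues, and look for off-target effects by treating cells without S6K1.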